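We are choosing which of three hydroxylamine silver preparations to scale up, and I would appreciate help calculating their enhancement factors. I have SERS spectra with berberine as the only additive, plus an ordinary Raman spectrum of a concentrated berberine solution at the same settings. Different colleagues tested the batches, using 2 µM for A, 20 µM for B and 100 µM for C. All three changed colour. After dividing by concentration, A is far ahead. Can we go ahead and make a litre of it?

These spectra arise from silver clusters that berberine itself assembles, so each colleague's dose produced a different substrate. On this kind of colloid, the signal climbs from nothing at 0.1 µM to a sharp peak near 1 µM, then drops severalfold by 10-100 µM. B and C were penalised twice, through poorer aggregates and through division by a concentration that includes unadsorbed molecules. Hold off on scaling up.

Retest every batch at 1 µM by adding one part 20 µM berberine to nineteen parts colloid and measuring immediately. Integrate 1242-1308 cm⁻¹ and calculate (I_SERS/c_SERS)/(I_Raman/c_Raman), where I is band area and c is final concentration. Treat gaps of 5-10% as ordinary scatter.

That optimum is known only roughly, for one recipe, so also run all three at 0.5 and 2 µM. Within each batch, the strongest extinction near 700 nm is a guide to the best dose. Neither a colour change nor a calculated monolayer shows that you have reached it. Rank the batches only at matching concentrations and mixture ages.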